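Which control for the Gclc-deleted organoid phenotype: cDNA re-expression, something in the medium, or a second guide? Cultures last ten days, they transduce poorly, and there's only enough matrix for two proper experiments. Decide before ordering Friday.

I'd order for a medium rescue, trying both glutathione ethyl ester and reduced glutathione plus β-mercaptoethanol. It needs no transduction, fits a ten-day culture, and makes an off-target explanation less likely if it works. In GCLC-null pancreatic cancer cells, the ester can fail to refill glutathione, while the combination supports colony growth. That may not hold in other systems, so compare them in your organoids.

For the first experiment, run control and deleted organoids with vehicle, ester at 1 and 2 mM, or 3 mM glutathione plus 100 µM β-mercaptoethanol, in at least three wells each. Start at plating or deletion, and replace daily if you can, using fresh, pH-adjusted solutions. Score at day ten, since early growth can overstate rescue. Add a ferrostatin-1 arm at 1 to 2 µM to ask whether lipid peroxidation is responsible. Death may instead be apoptotic, so include 20 µM Q-VD-OPh if matrix allows. Treat some control organoids with about 100 µM BSO to see whether inhibiting the enzyme reproduces the phenotype. Domes of 5 to 10 µL will stretch your matrix.

Reserve wells for a glutathione measurement around day three, washing thoroughly first, because a failed ester rescue means little unless it got in. You can check the batch beforehand on BSO-treated 2D cells at no cost in matrix. The combination can rescue without restoring intracellular glutathione, so judge it by growth, and read success as thiol dependence. NAC can't restore synthesis without Gclc. Check whether your medium already contains NAC, β-mercaptoethanol or B27 with antioxidants, since these may mask the phenotype, and keep that constant.

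If either rescue works, spend the second experiment repeating it in an independent culture. If both fail but BSO reproduces the phenotype, suspect delivery and repeat with whichever arms were informative. If glutathione recovers without rescue and BSO depletes it without effect, use that experiment for a second guide, delivered as electroporated Cas9 RNP. That is also the better choice if your main concern is off-target editing, though it doesn't apply to a Cre-mediated deletion, which needs a Cre-only control.

Guide-resistant cDNA is the strongest genetic proof, but selecting poorly transduced organoids could consume all your matrix, so save it for later. For Friday, order the ester, reduced glutathione, β-mercaptoethanol, ferrostatin-1, Q-VD-OPh, BSO and a sensitive luminescent glutathione assay.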